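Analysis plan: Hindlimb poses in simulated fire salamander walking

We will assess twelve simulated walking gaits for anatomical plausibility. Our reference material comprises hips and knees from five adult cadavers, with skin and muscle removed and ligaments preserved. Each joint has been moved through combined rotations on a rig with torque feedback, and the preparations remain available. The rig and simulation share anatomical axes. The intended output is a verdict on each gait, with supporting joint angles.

Leaving the cadaver envelope will not by itself disqualify a gait. A normally walking salamander can extend its hip some 20° past such measurements, while cadaver limits can differ by 40° or so. These magnitudes rest on little evidence, so we will not adopt them as tolerances.

**Specimen limits.** We will report individual endpoints, the two accompanying rotations and total excursions. Excursion alone would hide a range displaced toward extension.

**Boundary quality.** Around each disputed pose, we will review point density and stopping torque, because a protective stop records only how far we pushed. Sound preparations will be retested at greater torque. Trials showing laxity or tearing will be removed.

**Excess.** We will compute the minimum of arccos((trace(AᵀB) − 1)/2) between each simulated rotation matrix A and all measured matrices B.

**Variation.** Each cadaver will be scored in the same way against the remaining four, giving a scale for interpreting the gait's excess. A sixth animal would exceed a given five-animal maximum one time in six without any bias. This analysis cannot detect undersampling common to all preparations.

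**Living reference.** We will seek biplanar X-ray recordings of walking and compare bone poses across the entire stride. Where available, these will carry the most weight. Gaits inside the envelope will also be checked, since live animals may use a small, off-centre region and combine rotations differently.

**Sensitivity.** Simulations will be run with the measured limits and again with each limit widened by its between-specimen spread. Both results will be reported.

**Verdicts.** We will reject gaits requiring interpenetration, disarticulation or an excess far beyond plausible variation. Where excess and variation are comparable, we will state the excess in degrees, explain that it does not rule out the gait, and note that confirmation needs kinematics from living animals. Retaining a gait will not be presented as evidence that salamanders use it.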